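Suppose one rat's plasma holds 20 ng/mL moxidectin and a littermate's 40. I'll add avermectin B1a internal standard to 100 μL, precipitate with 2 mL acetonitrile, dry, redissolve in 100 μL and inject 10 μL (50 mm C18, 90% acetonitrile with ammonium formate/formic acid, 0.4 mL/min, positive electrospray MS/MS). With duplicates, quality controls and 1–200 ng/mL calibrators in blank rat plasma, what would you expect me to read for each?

Your extraction has no net dilution, so complete recovery would put 200 and 400 pg on the column, comfortably within reach of MS/MS. Moxidectin is lipophilic and associates with plasma lipoproteins, but twenty volumes of acetonitrile should release it well. Losses during drying and redissolving will be shared by the calibrators, provided you process them identically and redissolve in a mostly organic solvent.

The main concern is ion suppression. Precipitation leaves phospholipids behind, and on a short column at 90% acetonitrile, avermectin B1a may not elute with moxidectin or suffer the same suppression. However, your plasma calibrators already account for the average effect. To erase a twofold difference, the analyte-to-standard response would have to differ twofold between littermates, which is unlikely unless one sample is markedly lipaemic or haemolysed. Sodium adducts could also divert signal, but ammonium formate and formic acid favour consistent ammoniated or protonated ions, and your quality controls would reveal drift.

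You should read about 20 ng/mL for the first rat and 40 ng/mL for its littermate. Allowing roughly 15% for ordinary assay error gives 17–23 and 34–46 ng/mL, so the twofold difference should be clear.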